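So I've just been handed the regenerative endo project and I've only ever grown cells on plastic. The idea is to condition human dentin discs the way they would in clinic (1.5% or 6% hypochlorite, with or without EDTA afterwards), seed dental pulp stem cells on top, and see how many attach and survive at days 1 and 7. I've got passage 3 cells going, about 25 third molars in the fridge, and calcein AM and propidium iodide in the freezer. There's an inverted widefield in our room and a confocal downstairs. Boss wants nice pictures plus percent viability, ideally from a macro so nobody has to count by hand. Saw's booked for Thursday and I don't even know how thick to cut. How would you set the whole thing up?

Cut 1 mm discs, wet, just above the pulp horns, expecting one or two per tooth.

1. Polish to 600 grit and autoclave in water, or use ethanol if growth factors matter.
2. Spread teeth across your four treatments plus saline, aiming for four discs per group per day.
3. Give hypochlorite 5 minutes, then 17% EDTA or saline 5 minutes. Wash thoroughly, since residues kill cells.
4. Seed 10,000 cells in 30 µL, adding medium after two hours.
5. Stain with 2 µM calcein AM and 3 µM propidium iodide for 30 minutes.
6. Image face down on coverglass by confocal, because dentin autofluoresces.
7. Count in Fiji with thresholding, watershed and Analyze Particles. Adding Hoechst separates crowded cells. Dentin eroded by hypochlorite, especially with EDTA, may hold propidium iodide, so count only nucleus-sized red objects and check that a stained, cell-free disc from each treatment scores near zero.

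Report cells per mm² too, since dead cells detach and inflate viability.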